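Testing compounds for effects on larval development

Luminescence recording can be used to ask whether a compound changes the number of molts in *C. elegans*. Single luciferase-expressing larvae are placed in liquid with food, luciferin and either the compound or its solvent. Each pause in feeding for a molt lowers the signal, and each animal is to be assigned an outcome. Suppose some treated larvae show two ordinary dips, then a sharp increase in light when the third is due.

Record such an event as a suspected defective molt. Calling it death or arrest after two molts would overlook a possible attempt at the third, and calling it bursting could implicate the wrong organ. The precedent comes from *lin-28; lin-46* double null mutants in liquid, where an increase that replaces the fourth dip accompanies failure to shed the pharyngeal cuticle.

Halt the recording after the increase and collect the larvae from the assay wells, preserving their identities. Collect treated larvae that dipped normally as well, or solvent controls if none did. With differential interference contrast optics, inspect the mouth for attached cuticle, the pharynx for tearing and the vulval region for rupture.

Is this certain to reveal failed shedding? It is not. Microscopy is a workable way to identify that defect, but the association has not been established for compounds or earlier molts. The source of the extra light is also unknown, and other injuries might produce it. Tabulate completed molts and suspected attempts separately, and credit the compound with a shedding defect when the heads show one.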